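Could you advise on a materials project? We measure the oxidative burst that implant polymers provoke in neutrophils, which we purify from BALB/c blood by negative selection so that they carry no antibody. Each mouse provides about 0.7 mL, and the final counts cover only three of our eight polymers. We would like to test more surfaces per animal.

You may be discarding neutrophils that have platelets attached, which extra washes will not rescue. Look for CD41 on Ly6G-positive cells in the starting blood. If it is common, seek approval to deplete the donors' platelets with intravenous anti-GPIbα, around 2 µg/g, several hours to a day before collection. You could gain twofold or more, though that figure is uncertain. Check against isotype-treated mice that a larger share of the starting neutrophils survives selection and that the burst on a reference polymer is unchanged.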